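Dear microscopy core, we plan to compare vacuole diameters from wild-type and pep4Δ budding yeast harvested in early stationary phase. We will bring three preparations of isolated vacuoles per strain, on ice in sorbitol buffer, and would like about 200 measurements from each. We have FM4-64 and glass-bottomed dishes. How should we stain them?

Older cultures and a mutant make me ask whether a routine incubation could end before a slow sample responds. That happens with the channel polycystin-2, which seems inactive in frog oocytes at three days but gives current at seven. In intact yeast of your culture age, FM4-64 needs a chase of roughly 3 hours instead of 30 minutes, and pep4Δ often remains partly labelled.

That delay, though, requires a journey from the plasma membrane through endosomes. Your vacuoles will already be out of the cell, so the dye enters their membranes straight from the buffer, whatever the strain or age.

Use ordinary direct staining. Add about 3 µM FM4-64 in your sorbitol buffer, leave it for 5 to 10 minutes, and image. Treat both strains alike, and measure each ring at its widest focal plane.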